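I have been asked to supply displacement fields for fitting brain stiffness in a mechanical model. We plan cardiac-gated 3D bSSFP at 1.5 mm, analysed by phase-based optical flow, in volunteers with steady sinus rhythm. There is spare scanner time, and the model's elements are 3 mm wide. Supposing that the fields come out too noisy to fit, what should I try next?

Poor gating would be most people's first suspect, but steady rhythms make it unlikely.

The tempting move is to acquire at 3 mm, gaining signal and matching the mesh. But that enlarges the sampling unit of a method that deduces movement from brightness. Such a method effectively divides a change over time by a gradient in space, so blur needn't reduce its answer, and any fluctuation within a mixed voxel may be taken for travel.

My mixed voxels would be those straddling tissue and cerebrospinal fluid. I could get smoother fields with exaggerated amplitudes, and, for a given load, the model would then make the brain too soft.

Beyond about 1.8 mm this method can inflate displacement even with matrix and physical smoothing matched. Partial volume is the probable cause, though untested. So I'll stay at 1.5 mm. I'll first inspect the raw cine for global flicker, then keep only the pyramid levels and temporal bands that show coherent motion. Next I'll widen the Gaussian window from σ = 6 mm until the field stabilizes, and fix those settings for everyone. Only the finished displacement field will be resampled onto the 3 mm mesh.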